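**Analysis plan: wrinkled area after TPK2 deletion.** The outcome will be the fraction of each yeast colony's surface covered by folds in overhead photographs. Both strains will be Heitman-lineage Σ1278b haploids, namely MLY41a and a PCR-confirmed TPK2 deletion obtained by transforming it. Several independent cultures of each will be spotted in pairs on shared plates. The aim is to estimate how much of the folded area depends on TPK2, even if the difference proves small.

A hasty report could dismiss a small difference as a failed knockout, although deleting TPK2 alone has a weak or undetectable effect on wrinkling in this lineage. The effect grows when RIM15 is also defective. That complicates knockouts made in the MATα parent MLY40α, which carries a premature RIM15 stop, and in offspring that inherit its allele.

Our deletion comes directly from MLY41a, whose RIM15 is intact. Both strains are also MATa haploids, so the ordinary parental comparison answers the question without further genotyping.

We will grow the pairs on yeast extract and peptone agar containing 0.5% glucose and photograph them on day six. A scorer unaware of genotype will outline the folded area and divide it by total colony area. For each pair of cultures, we will subtract the knockout's fraction from the parent's. We will report the mean difference and its 95% confidence interval as the effect of deleting TPK2 in MLY41a, whatever its size.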